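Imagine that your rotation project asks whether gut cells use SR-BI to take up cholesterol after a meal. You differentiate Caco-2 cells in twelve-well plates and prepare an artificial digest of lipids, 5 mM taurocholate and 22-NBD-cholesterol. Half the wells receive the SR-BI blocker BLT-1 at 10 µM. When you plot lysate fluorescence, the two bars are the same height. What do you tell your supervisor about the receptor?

Bars like these arise because a lysate reports all the probe that got in, whatever its route. NBD-cholesterol is amphiphilic and may slip in without its carrier, although that explanation is an inference. Under these conditions it barely registers BLT-1. Swap in 21-methylpyrenyl-cholesterol, and you should lose upwards of three fifths of the signal. So tell your supervisor that the question is still open, and that repeating the plate would only sharpen an uninformative answer.

What should you do? Offer each probe at 5 µM for three hours, with lipids and either 2 or 5 mM taurocholate. You want a tracer whose uptake jumps, by something like an order of magnitude, when micelles are plentiful. Next, try BLT-1 on both probes, and size the real experiment from the effect and scatter of the one that responds.

You may be tempted to keep NBD as your passive reference. Be careful, because the evidence is thin and laboratories differ. Ezetimibe at 50–100 µM can lower its uptake in Caco-2, and so can deleting SR-BI in mouse macrophages. Check carriers, ezetimibe and knockdown of SR-BI or NPC1L1 in your own cultures.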